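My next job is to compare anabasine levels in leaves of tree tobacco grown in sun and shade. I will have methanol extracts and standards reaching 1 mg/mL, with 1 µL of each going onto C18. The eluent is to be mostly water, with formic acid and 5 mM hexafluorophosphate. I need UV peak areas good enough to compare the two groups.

I cannot dismiss the methanol just because the injection is tiny. Under these conditions nicotine gives distorted peaks that vary between runs, which 20 mM salt, mobile phase as diluent or a 0.5 µL injection each prevents. Whether anabasine does likewise is not established.

I will overlay repeats of my strongest standard at 1 µL in methanol, then in mobile phase, comparing shapes and areas. If both look good and steady, I proceed. If neither does, I try more salt and recheck. If only mobile phase passes, my extracts and standards go into that.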